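A drop of semen stripped from a Senegalese sole almost always carries some urine. Left undiluted while someone measures its volume, it loses motility within minutes, probably because the altered salt and acidity start the sperm swimming too soon.

Ribosomes from certain bacteria can be collected singly from a gradient and yet appear as abundant pairs after dialysis. A bound pairing factor probably recruits partners in the meantime, so the fraction makes a poor pair-free control.

The mechanisms differ, but in each case what is examined is no longer what was collected.

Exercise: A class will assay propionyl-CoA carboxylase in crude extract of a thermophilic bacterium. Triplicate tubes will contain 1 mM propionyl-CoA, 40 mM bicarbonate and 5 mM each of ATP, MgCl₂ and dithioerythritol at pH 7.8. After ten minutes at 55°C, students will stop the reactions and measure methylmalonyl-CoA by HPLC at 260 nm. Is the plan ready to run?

Solution: The substance to be counted is left unprotected among things that can act on it. Any such delay depletes the starting form in favour of later ones. Methylmalonyl-CoA matches the resting sperm or lone ribosome, hot extract matches the urine or pairing factor, and free methylmalonate matches the spent sperm or ribosome pair. Pairs at least show in the microscope, whereas this acid is invisible at 260 nm. The class could record no activity from a good extract.

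The plan needs another readout, because the thioester can hydrolyse faster than it builds up, even with no downstream metabolism. Look first for its free acid. Substitute [¹³C]bicarbonate and sample at 0, 5 and 10 minutes. Dry under nitrogen, derivatise in equal volumes of MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes, and run GC-MS. After correction for natural isotopes, [¹³C]methylmalonate at m/z 290 should rise in complete reactions, but not in tubes lacking ATP or propionyl-CoA.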